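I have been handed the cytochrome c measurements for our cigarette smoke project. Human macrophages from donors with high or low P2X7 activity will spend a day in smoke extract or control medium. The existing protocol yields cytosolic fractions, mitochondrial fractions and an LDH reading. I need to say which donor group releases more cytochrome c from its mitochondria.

Most people would compare cytosolic bands first. But macrophages shed microvesicles, and if P2X7 promotes cytochrome c loading, as it appears to in microglia, export could flatten or reverse my ranking.

I will instead calculate each donor's loss as 100 × (1 − m_treated/m_untreated), where m is mitochondrial cytochrome c divided by a stable mitochondrial marker. I cannot assume export happens in these cells, so I will pellet and blot their vesicles even if LDH is low. Unless cytosolic and vesicular gains account for the loss, I will call it net depletion.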